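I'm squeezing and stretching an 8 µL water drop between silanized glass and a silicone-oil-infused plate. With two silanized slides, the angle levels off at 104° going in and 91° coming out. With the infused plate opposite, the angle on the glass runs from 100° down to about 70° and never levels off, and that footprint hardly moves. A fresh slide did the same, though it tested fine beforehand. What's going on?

Most likely silicone oil is reaching the glass and pinning the contact line. It spreads over water, so it can cloak the bridge, but it only partly wets silanized glass, so it can collect in a ridge that grips instead of a film that lubricates. That widens the angle range, which is why you reach 70° when clean glass recedes at 91°. Each fresh slide would pick up oil the same way.

The plateaus vanish because the angle only levels off once that contact line slides. The infused end does nearly all the sliding, so the glass end responds by changing its angle.

The quickest check is to grow and shrink a sessile drop on a clean spot and a used one. A wider angle range on the used spot points to ridge pinning. Zoom in on the bridge for an oil skirt and refit above it, but the ridge may be too small to see, so confirm transfer with dyed oil. Also check the baseline, since reflections can bias the angle.

To reduce transfer, keep the infused plate at the bottom, spin or drain off excess oil, try a more viscous grade, and use a fresh spot and drop for each short run. If it persists, drop the 104° and 91° limits and use the measured angle at each gap, or model that footprint as pinned at its measured radius. Expect an effective surface tension near 60 mN/m for cloaked water.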